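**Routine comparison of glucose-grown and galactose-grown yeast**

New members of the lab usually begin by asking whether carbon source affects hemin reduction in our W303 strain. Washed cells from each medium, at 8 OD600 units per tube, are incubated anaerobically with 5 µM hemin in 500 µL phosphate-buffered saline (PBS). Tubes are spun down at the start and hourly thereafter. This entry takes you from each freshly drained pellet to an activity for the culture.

Most heme protocols start with 40% pyridine, which exaggerates reduction when applied to cells. Lysis is the probable, unconfirmed explanation. Steps 2 and 3 are your main protection.

1. Stay in the chamber, use fresh deoxygenated reagents and skip ferricyanide, because oxidation erases the signal.
2. **Give the pellet 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH.** This frees surface heme while keeping readings fairly stable.
3. **Centrifuge at full speed right away**, because the cells must be gone before pyridine increases.
4. Add 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to 500 µL supernatant, providing 20% for measurement.
5. Scan a sealed 900 µL portion at 500–600 nm four times within 15 minutes to expose drift. An increase suggests leakage, and a decrease suggests oxygen.
6. Rescan with 10 µL of 0.5 M dithionite in 0.5 M NaOH to establish total heme.
7. Express corrected A557 as a percentage of its dithionite value. Record the change per hour, because even starting samples can appear partly reduced.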